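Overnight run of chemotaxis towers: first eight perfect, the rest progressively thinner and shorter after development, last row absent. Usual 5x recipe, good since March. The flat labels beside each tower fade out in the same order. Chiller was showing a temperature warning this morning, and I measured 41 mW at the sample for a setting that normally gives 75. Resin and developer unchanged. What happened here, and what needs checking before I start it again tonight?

Your laser power fell during the run, most likely because the cooling failed. At 41 mW you have 55% of normal power and, since two-photon absorption scales with its square, only about 30% of the usual dose. That explains towers thinning and then vanishing, and the flat labels fading in step show it wasn't a problem with height.

Start with the chiller. Note the warning code, compare the actual temperature with the setpoint, and check the coolant level, flow, hoses, filter and air vents. Low coolant or a clogged filter is the usual easy fix. Also find out whether the room's air conditioning switches off at night, as that would bring the fault back. Keep the laser in standby until cooling is restored, and see whether the logged temperature rose around tower nine.

Once the temperature is steady, let the laser warm up for an hour and remeasure with the same setting and objective. You want about 75 mW, holding within a few percent for another hour or two. Don't turn up the setting to compensate, because the output could keep falling or recover and overexpose everything.

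If power stays low, compare the laser's own output reading with its normal value. Low output there, or unstable mode-locking, means a call to the service engineer. Normal output points downstream, to thermally shifted alignment, modulator drift or a dirty objective, so inspect the lens and rerun the power calibration.

Before committing, print and develop one tower with its label and compare it with the first eight. This matters because average power can recover while the pulses remain poor. If it matches, run tonight with fresh resin and substrate, logging power and temperature if you can, and put a small reference block at each end of the job. If the warning returns or the power drifts, postpone the overnight run until the cooling is repaired. Keep the first eight towers if they measure correctly.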